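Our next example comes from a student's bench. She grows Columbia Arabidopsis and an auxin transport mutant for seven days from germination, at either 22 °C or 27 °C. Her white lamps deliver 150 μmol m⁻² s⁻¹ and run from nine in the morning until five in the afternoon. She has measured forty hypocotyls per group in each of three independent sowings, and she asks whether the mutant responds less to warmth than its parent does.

Should those bright lamps worry us? They would if she had warmed seedlings from germination in long days or continuous light, where CRY1 hides most of the response. She would then need dim light or four cool days first. But count her hours. With an eight-hour day, wild type can roughly triple its length even at this intensity. So she analyzes what she has. For each genotype, she subtracts the cool mean from the warm mean, divides by the cool mean and multiplies by 100. She compares those percentages and shows the lengths alongside.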